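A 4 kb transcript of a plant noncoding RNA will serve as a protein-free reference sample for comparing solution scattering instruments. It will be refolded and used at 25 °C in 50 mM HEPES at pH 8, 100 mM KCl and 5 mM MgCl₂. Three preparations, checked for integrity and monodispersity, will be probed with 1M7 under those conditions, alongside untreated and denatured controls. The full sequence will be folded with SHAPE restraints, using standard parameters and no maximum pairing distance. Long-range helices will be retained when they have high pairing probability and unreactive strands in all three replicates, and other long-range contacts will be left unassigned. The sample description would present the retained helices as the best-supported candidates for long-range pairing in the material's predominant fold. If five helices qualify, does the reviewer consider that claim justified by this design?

An unreactive nucleotide is probably constrained, but 1M7 does not tell me what it pairs with. In a 4 kb RNA, two quiet stretches could each have local partners and still be joined by the folding program. Pairing probabilities also depend on an approximate energy model, whose errors would repeat across all three replicates. I would therefore not regard any of the five helices as demonstrated.

How much does that matter for the proposed wording? The description calls them the best-supported candidates. Folding the whole sequence without a distance limit lets local and distant partners compete, and requiring high probability excludes helices with comparably good alternatives within the model. Reproducibly low reactivity adds the requirement that the data agree. Standard folding can miss pseudoknots and tertiary contacts, but other contacts are left unassigned, so no claim of completeness is being made.

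I would worry about missing proteins and cotranscriptional folding if this were offered as the structure inside a plant. Here the material of interest is the refolded, protein-free transcript itself, probed in the buffer and at the temperature of use. The integrity and monodispersity checks make fragments and intermolecular pairing unlikely sources of the pattern. Untreated and denatured controls address background and nucleotide-dependent detection bias, and pH 8 with magnesium is suitable for 1M7.

A monodisperse RNA can still occupy several folds, whose reactivities would be averaged. However, a strand that was flexible in most molecules would generally appear reactive, and three preparations test whether refolding gives a consistent population. The claim concerns only candidates within the predominant fold, so minor conformers do not contradict it. Even a wrongly assigned partner would leave the instrument comparison intact, since every instrument would measure the same material.

Compensatory mutations could test individual helices, but that would be substantial work in support of a stronger statement than anyone proposes. I am less sure of each helix than of the procedure for selecting them, which the wording already reflects. I consider the claim justified as written.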